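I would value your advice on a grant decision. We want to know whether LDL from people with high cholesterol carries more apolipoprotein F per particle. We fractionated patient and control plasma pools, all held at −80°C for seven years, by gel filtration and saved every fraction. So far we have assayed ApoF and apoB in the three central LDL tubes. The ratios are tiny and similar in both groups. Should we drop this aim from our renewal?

Hold off, because those ratios cannot yet answer your question. After seven years in the freezer, most ApoF originally on LDL will have detached and will elute at roughly 96 kDa. Both groups then read near zero, whatever their starting difference.

First, measure ApoF in the saved fractions from before LDL through the far side of albumin. Use size standards to identify the peaks and the troughs between them to set limits.

Next, convert concentrations to amounts using fraction volumes, and add the 96 kDa total to the LDL total. This is the step that matters most. The HDL-associated pool at 470 kDa appears unaffected by storage and stays out of the sum.

Finally, divide that sum by apoB from the complete LDL peak, both in moles. The released ApoF came from all the LDL, so using apoB from three tubes would exaggerate the ratio.

Base your decision on these reconstructed ratios, with each pool as one replicate. Your matched storage times help, but the approach has had little validation. Check that the three peaks recover about 90% or more of whole-plasma ApoF, and that fresh plasma has no 96 kDa peak.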